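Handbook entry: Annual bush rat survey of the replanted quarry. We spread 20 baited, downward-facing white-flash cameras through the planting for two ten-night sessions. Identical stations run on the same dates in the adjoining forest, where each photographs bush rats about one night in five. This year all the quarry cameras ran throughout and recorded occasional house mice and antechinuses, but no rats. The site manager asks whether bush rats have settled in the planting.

A blank camera survey misleads when the target seldom approaches the stations, even though other animals do. Julia Creek dunnarts, for instance, can appear on this kind of camera about a tenth as often per night as they enter box traps. Here, however, identical stations regularly photograph bush rats themselves in occupied forest on the same dates. The cameras suit the species, so read the survey in the usual way.

1. Confirm the working effort from the logs, because failed cameras contribute nothing. Twenty cameras running for twenty nights give n = 400.

2. Take the nightly rate from the forest stations, counting independent visits so that bursts of photographs do not inflate it. Here p is about 0.2. Camera performance is mixed across labs, so check this rate each year.

3. Calculate P = 1 − (1 − p)^n, which tells the manager how likely a comparable population was to be detected. It is effectively 100%. The effort needed for 99% is ln(0.01)/ln(0.8), or about 21 camera-nights.

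4. Repeat the calculation with the lower Poisson confidence limit on the forest count, because p is an estimate. Repeat visitors and a thinner population can also make it optimistic. The margin here is wide, since even p = 0.02 gives more than 99%, and effort was spread across stations and sessions.

5. Look over any uncertain images and confirm that other animals did not monopolise the stations, since either could hide a visit. Occasional mice and antechinuses are no obstacle.

6. Report that bush rats were not detected, give P, and conclude that an established population in the planting is very unlikely. A passing individual could still have gone unrecorded. No extra live trapping is needed, so keep the normal camera schedule for next year.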